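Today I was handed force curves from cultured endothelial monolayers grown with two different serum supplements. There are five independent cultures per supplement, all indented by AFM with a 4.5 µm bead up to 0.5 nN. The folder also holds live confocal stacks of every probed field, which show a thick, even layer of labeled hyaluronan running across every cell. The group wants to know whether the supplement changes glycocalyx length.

Can I average these fits together? That goes wrong on patchy surfaces such as excised arteries, where bare cells stiffen with depth and the brush model reads them as having a short coat. Lost coverage then looks like thinning. However, the stacks show a continuous coat everywhere the probe landed, in both conditions. I have no bare sites to separate, so the usual analysis applies.

I will fit F = (16/9)E√R δ^(3/2) near maximum load, with probe radius R and indentation δ, to get the cell modulus E and contact position Z₀. From that fit I can calculate the separation h = Z₀ − Z + d + δ, where d is deflection and piezo position Z increases toward the sample. Fitting F = 50k_BT R N^(3/2) L exp(−2πh/L) over 0.2 < h/L < 0.9 then gives length L and grafting density N.

I will average log L over all curves in each culture and compare the supplements with five values apiece. I can read a difference as a change in coat length.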